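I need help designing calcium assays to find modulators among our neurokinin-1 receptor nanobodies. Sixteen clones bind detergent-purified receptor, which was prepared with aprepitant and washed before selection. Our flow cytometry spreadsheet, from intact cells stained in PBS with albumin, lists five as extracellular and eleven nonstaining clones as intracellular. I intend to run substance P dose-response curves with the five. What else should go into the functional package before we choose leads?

A negative stain without ligand cannot tell you which face a nanobody binds. Your eleven may include extracellular clones that recognize only drug-occupied receptor, and those would be candidate allosteric modulators. Washing before selection does not rule them out, so rebuild the shortlist first.

Retest all sixteen in parallel with vehicle, aprepitant itself, substance P, and two chemically distinct additional antagonists. After 30 minutes at 4°C in 10 µM ligand, dilute the cells twofold with nanobody to 250 nM and stain for an hour. Keep occupancy near 99% until the samples are read, typically with 5 µM ligand in all buffers. Among cells positive for a separate receptor tag, seek fivefold staining over receptor-negative controls given the same ligand. Relabel complete negatives as unassigned and examine them after permeabilization.

Verify any ligand requirement with paired binding titrations, then include that partner in the functional work. For an aprepitant-dependent clone, titrate aprepitant against fixed substance P with and without nanobody, since agonist curves alone could show nothing. Also measure dissociation of the radiolabeled partner, because a nanobody can slow drug release without obviously shifting signaling.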